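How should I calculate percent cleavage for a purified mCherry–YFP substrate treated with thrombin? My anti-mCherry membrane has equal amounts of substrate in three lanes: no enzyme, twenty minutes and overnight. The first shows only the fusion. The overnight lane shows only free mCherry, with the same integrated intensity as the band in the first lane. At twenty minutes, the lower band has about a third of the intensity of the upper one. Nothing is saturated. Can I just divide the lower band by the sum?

Yes, you can, and your twenty-minute sample is about 25% cleaved.

That calculation goes wrong when the released fragment gives less signal per molecule than the intact protein. This can happen with free mCherry, possibly through poor transfer, although the evidence is limited and the cause is unsettled. When it does happen, cleavage can look several times lower than it is, and a completely digested sample gives a much weaker band than the same amount of undigested protein.

Your overnight lane rules that out. It contains the same amount of substrate as the no-enzyme lane, it is fully cut, and it gives the same signal on the same membrane. The relative response, k = fully cleaved signal/uncleaved signal, is therefore 1. With P as the lower band and U as the upper band, the general expression P/(P + kU) becomes exactly the ratio you proposed.

Go ahead with ordinary densitometry.

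1. Open the original, unsaturated image and draw a box around each band in the twenty-minute lane, taking in the whole band.
2. Subtract local background from each, using a nearby empty region of the same area.
3. Calculate P/(P + U). Since your lower band is a third of your upper band, this is 1/(1 + 3), or 0.25.
4. Do the same for any independent repeat digests, and report the mean and spread.

You don't need to normalize this ratio to a loading control, because both bands come from one lane and a small pipetting difference affects them together. You also have no correction to apply and no need for another antibody to answer this question.

In your methods, say that cleavage was calculated as the free mCherry signal divided by the total mCherry signal in the lane, and that equal loads of intact and completely digested substrate gave equal signals.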